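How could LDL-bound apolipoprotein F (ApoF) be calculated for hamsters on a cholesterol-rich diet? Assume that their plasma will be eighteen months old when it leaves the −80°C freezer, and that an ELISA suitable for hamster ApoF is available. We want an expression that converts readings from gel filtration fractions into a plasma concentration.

Each fraction contains its concentration times its volume, so adding those products between valleys gives a peak's ApoF. For an LDL-peak amount A and plasma load V, the obvious expression is A/V.

That requires ApoF to stay with LDL during storage. In human plasma at −80°C, one laboratory's experience is that it does for two months, but about a fifth leaves by six months and most eventually. Meanwhile, a 96 kDa peak appears, likely derived from LDL.

Call the loss X and the new peak P. The original concentration is (A + X)/V. Taking P to equal X, which is the assumed step, gives the estimate (A + P)/V.

Hamsters need a check before this is applied. Run one of the oldest samples beside fresh hamster plasma in the same anticoagulant, avoiding hypertriglyceridemic samples. Assay from before LDL to beyond albumin, locating 96 kDa with size standards. Keep A/V if no new peak appears and LDL retains clearly measurable ApoF. If only the stored sample shows the peak, report (A + P)/V as an estimate.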